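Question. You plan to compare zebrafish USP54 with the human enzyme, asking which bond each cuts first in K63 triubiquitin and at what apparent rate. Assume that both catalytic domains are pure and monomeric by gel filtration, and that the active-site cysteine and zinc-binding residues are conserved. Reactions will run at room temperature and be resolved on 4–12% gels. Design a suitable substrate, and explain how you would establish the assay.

Model answer. Aggregation often spoils comparisons between orthologs, but both proteins here are monomeric.

Distinguishing the two bonds requires a label at one end of the chain, so each enzyme must work in the presence of a foreign chemical group. Such a group can reduce activity, and need not reduce it equally for different enzymes. Using the same substrate for both therefore doesn't guarantee that the error cancels.

One common end label, FlAsH on a tetracysteine tag, impairs human USP54. Binding of the arsenical to catalytic or zinc-site thiols is a plausible but untested explanation. The conserved residues give reason to suspect the fish enzyme too, although only a comparison of FlAsH-labeled and unlabeled chains would settle that. The human rate would read low, and unequal sensitivity to the dye could be mistaken for an evolutionary difference in activity.

The substrate should instead carry TAMRA. Replace the last glycine of an acceptor ubiquitin with a short tail containing one cysteine, which confines it to the proximal position. Attach K63 diubiquitin enzymatically and purify the trimer. Treat it with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature, add 5 mM DTT, then dialyze and gel-filter. The first fluorescent product identifies the bond: monomer for proximal, dimer for distal.

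For each ortholog, find a working concentration using 3 µM unlabeled chains, with 300 nM as a first trial. Then run labeled and unlabeled chains together and stain with Coomassie. Their rates should match. If they don't, test tagged chains without dye, and unlabeled chains with free dye, before changing the amount of enzyme.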